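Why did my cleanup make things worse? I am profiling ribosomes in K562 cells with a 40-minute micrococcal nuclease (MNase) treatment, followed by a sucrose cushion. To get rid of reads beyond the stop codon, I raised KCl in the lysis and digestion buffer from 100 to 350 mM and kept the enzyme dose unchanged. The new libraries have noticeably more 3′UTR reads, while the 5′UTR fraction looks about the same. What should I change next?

Go back to 100 mM, or digest harder. These 3′UTR fragments survive salt but are lost to MNase faster than coding footprints. Your intended wash changed the digestion conditions, possibly by slowing the enzyme, though that mechanism is unproven.

Results from other labs are mixed, so split one lysate and titrate MNase at both salts. Calculate 3′UTR reads divided by all mRNA reads, and judge digestion from gradients, footprint lengths and the 18S rRNA read share. If the gap closes at matched digestion, enzyme activity is the likely cause.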